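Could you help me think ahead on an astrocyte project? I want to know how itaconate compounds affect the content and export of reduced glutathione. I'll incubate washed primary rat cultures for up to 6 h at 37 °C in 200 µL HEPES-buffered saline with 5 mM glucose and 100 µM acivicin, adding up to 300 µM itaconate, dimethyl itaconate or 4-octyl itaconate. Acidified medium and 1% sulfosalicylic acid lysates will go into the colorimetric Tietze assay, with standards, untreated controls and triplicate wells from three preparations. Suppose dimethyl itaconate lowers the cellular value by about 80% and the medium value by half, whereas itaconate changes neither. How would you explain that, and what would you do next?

The chemistry offers a good lead. Dimethyl itaconate is an uncharged, membrane-permeant Michael acceptor, whereas itaconate is charged and far less reactive. At 300 µM you supply 60 nmol per well against roughly a few nanomoles of glutathione, which is ample to consume it as a conjugate that the Tietze assay cannot recycle.

The assay does pool GSH and GSSG, so could oxidation mislead you? It couldn't explain this fall, because GSSG would still be counted, whether retained or exported. Resting astrocytes also keep almost all their glutathione reduced. If the remaining fifth were partly oxidised, GSH depletion would simply be greater than you measured.

Membrane damage alone doesn't fit either, since it would move glutathione into the medium, where acivicin protects it, and both your values fall. The lower medium value needn't mean transport inhibition, though. A shrinking cellular pool supplies less for export, and early export before depletion can explain why the medium falls by only half. Some conjugation in the medium may contribute.

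My reading is therefore real GSH depletion by conjugation, probably helped by glutathione S-transferases, with export falling secondarily and itaconate itself inactive under these conditions. Next I'd run an early time and concentration series with LDH release, and incubate GSH with each compound without cells, with and without transferase. Look for the dimethyl itaconate adduct and its hydrolysis products in cells and medium by LC-MS. A GSSG measurement after 2-vinylpyridine masking and a GSH spike into treated extracts would confirm the redox state and assay recovery.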